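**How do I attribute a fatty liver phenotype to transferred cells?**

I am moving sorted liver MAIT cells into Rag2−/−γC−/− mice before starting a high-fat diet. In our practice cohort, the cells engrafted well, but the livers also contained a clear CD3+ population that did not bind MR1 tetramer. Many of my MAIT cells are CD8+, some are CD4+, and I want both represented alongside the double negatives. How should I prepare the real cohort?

**Best answer:** Pilot two early intraperitoneal doses of anti-CD4 plus anti-CD8, using 0.1 mg of each on day 2 and again on day 5 or 6, and then stop. Your extra population probably grew from conventional T cells that escaped the sort, so repeating the same sort will not solve it.

It sounds as though this would sacrifice the very subsets you want. With lung MAIT grafts, though, the lasting loss falls on conventional T cells. MAIT frequency ends up only slightly altered, and the CD4+, CD8+ and double-negative mix stays close to normal. Target expression alone does not tell you what will remain after a graft expands.

That knowledge is thin and comes from lung, so verify it in liver. Transfer 10^5 cells intravenously, record the input subsets, and compare treated with untreated recipients after at least two weeks. Look for loss of tetramer-negative T cells with similar MAIT numbers and subset proportions. Residual antibody can hide coreceptors, so exclude that before calling a subset lost. If the pilot passes, start the diet no earlier than day 14 and include an antibody-only group.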